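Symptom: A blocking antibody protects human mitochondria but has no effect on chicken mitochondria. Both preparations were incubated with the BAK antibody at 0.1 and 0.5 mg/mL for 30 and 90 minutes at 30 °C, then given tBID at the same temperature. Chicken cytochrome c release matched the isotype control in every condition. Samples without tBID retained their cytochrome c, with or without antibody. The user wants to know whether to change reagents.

Diagnosis: Check the temperature before activation. Pre-incubation on ice can leave a slowly binding ortholog unoccupied, so that irreversible release outruns the antibody. The remedy for that is binding at assay temperature first. These samples, however, had already spent up to 90 minutes with ample antibody at 30 °C before receiving tBID, so cold binding cannot explain the failure.

Action: Accept the negative result and choose another reagent. Record that the antibody did not inhibit release from chicken mitochondria at up to 0.5 mg/mL after 90 minutes of pre-incubation at 30 °C.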